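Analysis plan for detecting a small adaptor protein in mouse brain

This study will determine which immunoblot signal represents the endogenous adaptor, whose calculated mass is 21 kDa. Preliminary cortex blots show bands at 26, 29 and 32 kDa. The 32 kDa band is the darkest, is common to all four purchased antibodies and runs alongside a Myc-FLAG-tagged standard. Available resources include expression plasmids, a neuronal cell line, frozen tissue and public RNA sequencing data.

All three bands will be evaluated individually. The 32 kDa band will receive no preference, because overlapping immunogens can produce a common, intense off-target, and tags can raise apparent size beyond their mass. Together these effects could draw attention away from a genuine, weaker band below.

Antibodies will be grouped by immunogen, with overlapping reagents counted once. At least one against an unrelated region will be included. An antibody may be valid for one band despite detecting others.

Position will be judged from adjacent untagged, tagged and empty-vector transfections probed for the adaptor. The untagged product will be the reference. A candidate migrating above the longer tagged form will be doubted if their modifications are similar.

Tissue will come from the brain region and age with the most adaptor mRNA, so that less sensitive antibodies can contribute.

The primary test will compare equally loaded parental and knockout or knockdown lysates with every antibody. We will verify depletion ourselves, including checking any gene-trap line for full-length transcript. For each band and antibody, we will divide the normalised depleted signal by the parental signal. If a verified knockout settles the identity for our antibody and sample type, the remaining controls may be dropped.

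Should no clean knockout exist, we will add a species whose adaptor diverges within one immunogen. A true candidate should be undetected by that antibody and detected by one against a conserved region. Scarce protein will be enriched beforehand so that a blank lane is interpretable.

Assignment will require a decrease on depletion across antibodies, recognition through unrelated regions and migration consistent with untagged protein. Bands unaffected by effective depletion will be reported as probably nonspecific. Members of any doublet will be purified separately and examined for phosphorylation by mass spectrometry.

Support for this approach comes from a single acidic, largely disordered protein, so we will measure any tag shift directly and will not presume that lower bands are authentic. Inconclusive controls will limit the report to apparent sizes.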